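When is it fair to say that a rat will never learn? Some rats pressing for nicotine initially use the drug lever and a dummy lever alike, possibly because careless pressing earns enough. Later, when doses cost more presses, they discriminate. Dropping them after early training undercounts the learners. Any cutoff suited to the quickest subjects risks recording "not yet" as "never".

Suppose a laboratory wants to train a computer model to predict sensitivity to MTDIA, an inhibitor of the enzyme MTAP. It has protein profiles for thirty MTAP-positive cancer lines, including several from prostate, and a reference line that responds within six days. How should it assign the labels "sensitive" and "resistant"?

The reference line is the quick learner here, and labelling everything on its schedule would be the early cull. Slow lines would enter the resistant class, and the model could learn to predict speed. The rats at least reveal their promise by taking plenty of nicotine. Cells offer no dependable early sign, so every negative must stay in.

Prostate lines unresponsive at six days can show half-maximal growth inhibition at nanomolar doses by day 12, possibly because extra MTAP buffers them at first. The laboratory should therefore run at least twelve days of treatment with 20 µM methylthioadenosine, the enzyme's substrate, alongside substrate-only controls. It should refresh the compounds every two days, count and replate every four, and continue while apparent potency is rising. Only lines unresponsive throughout should be labelled resistant.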